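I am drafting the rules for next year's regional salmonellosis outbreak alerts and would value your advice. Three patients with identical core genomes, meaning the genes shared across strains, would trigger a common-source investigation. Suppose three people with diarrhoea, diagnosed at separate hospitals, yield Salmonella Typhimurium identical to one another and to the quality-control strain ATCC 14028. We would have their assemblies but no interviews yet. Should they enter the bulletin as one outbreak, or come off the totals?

Count three provisional cases with unresolved sources. In the ATCC 14028 lineage, isolates with no known laboratory connection often match laboratory stocks exactly, and this happens on several continents. Deleting them risks losing real illness, while grouping them could invent an outbreak.

Build these checks into the rule.

1. Ask each laboratory involved whether it holds the strain and handled it with the specimen. Interview patients about food, animals, laboratories and biological waste.
2. Clear contaminating DNA from the assemblies and compare genes of 300 base pairs or more with the reference. Engineered transposons indicate laboratory origin, whereas new natural plasmids or prophages lean towards time outside without proving it. Usually neither appears, leaving the question open.
3. Have fresh stool cultured where the strain is not kept, and sequence any growth.

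Regrowth confirms presence, so follow up every exposure. No regrowth, with the control handled alongside the original, calls for a contamination audit. Other negatives stay unresolved because shedding can end.

Remove a patient only on independent evidence of contamination, and declare an outbreak only when evidence beyond similarity connects the cases.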